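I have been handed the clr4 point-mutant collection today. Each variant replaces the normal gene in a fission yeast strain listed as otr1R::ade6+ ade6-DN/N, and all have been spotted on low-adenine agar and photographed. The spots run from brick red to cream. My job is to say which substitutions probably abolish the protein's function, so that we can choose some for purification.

I need to know what a null looks like first. With ade6-m210, clr4∆ is almost white, but with our deletion allele it should be clearly pink. Calling only cream spots null would therefore mislabel dead variants as partly active. Labs disagree somewhat about the shade, so I will respot everything beside the parent and an ade6-DN/N clr4∆, then shortlist the matching pinks for H3K9me2 ChIP. Cream cannot mean less Clr4 activity than none. I would suspect an additional chaperone or transcription mutation, or a silenced pigment gene, and check reporter RNA by RT-qPCR.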